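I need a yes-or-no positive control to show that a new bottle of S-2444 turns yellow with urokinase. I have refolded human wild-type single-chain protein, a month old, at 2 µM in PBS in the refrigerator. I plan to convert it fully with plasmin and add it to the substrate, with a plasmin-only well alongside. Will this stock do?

Yes, it will. Refolded wild-type urokinase becomes about tenfold more active over a month in the fridge without inhibitor, which misleads anyone attributing its signal to uncleaved precursor. You are converting the whole sample, however, so any molecules activated early are already in the form you want. There is no call for inhibited storage or an extra column.

Carry out your normal plasmin treatment, add the product to S-2444, and look for yellow colour clearly beyond that in the plasmin-only well. Go ahead with the tube you have.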